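If what I can observe changes between measurements, I may credit the change to the whole system. I met this twice in today's reading.

In young minipigs, the skull remodels while the brain grows little, so an opening frames different cortex months later. Labelled sites near its outer edge end up under bone, and the label seems to have failed.

On strips that separate blood, the plasma looks even, but more protein is recovered beside the red cells. Nobody knows why. Pieces cut at different positions can make identical blood seem different. The mechanisms are unrelated, but neither comparison holds its window still.

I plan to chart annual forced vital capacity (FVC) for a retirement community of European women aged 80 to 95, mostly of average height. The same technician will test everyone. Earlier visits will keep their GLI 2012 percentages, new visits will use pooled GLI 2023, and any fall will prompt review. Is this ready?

My new denominator has its own moving window, since its source population varies with age. Europeans fill more of that window late in life, bringing larger volumes, and one weight per group doesn't stop them. The fitted curve probably rises accordingly. I would see a downward step at the switch and send stable women for review.

I can't assume that pooling lowers a European prediction. For FVC, GLI 2023 is the higher one past about 78 in women and 91 in men. I'll recalculate every visit from litres under GLI 2023. Since its slower decline can still mimic deterioration, I'll also chart GLI 2012 Other, which keeps the earlier age trajectory, and report both where they disagree.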